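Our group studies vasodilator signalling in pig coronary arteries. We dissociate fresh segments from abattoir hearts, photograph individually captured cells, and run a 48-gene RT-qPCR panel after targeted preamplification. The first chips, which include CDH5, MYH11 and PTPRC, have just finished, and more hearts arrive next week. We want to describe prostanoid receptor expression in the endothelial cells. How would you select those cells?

Use some of next week's tissue to profile medial smooth muscle cells, because you need to know what full MYH11 expression looks like. Your endothelium comes from a wall dominated by muscle, and preamplification detects tiny amounts of RNA. Dropping everything MYH11-positive could therefore cost you all the cells you want. This concern comes from sparse mouse aortic evidence, so test it in pig as follows.

Start with data quality. Check that the assays span introns in the pig genes, or genomic DNA may make every cell type positive. Require one cell in the photograph and detection of GAPDH and HPRT1. Express each result as 2^(LoD − Ct), using your detection limit, usually 24, and score nondetects as zero.

Then display every foreign marker for CDH5-positive cells alongside the medial cells. If MYH11 is mostly absent from candidates, simple exclusion will do. If nearly all show it weakly, place a boundary halfway between the two median Ct values, as long as the distributions leave a clear gap there. Accept candidates whose MYH11 comes up later or not at all. Those at medial strength are likely contaminants or doublets, and any in an overlap should be flagged. PTPRC can remain a yes-or-no exclusion unless it also shows general background.

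Confirm the selection with genes that played no part in it. ADGRF5 and ADGRL4 should generally be present, and LGR6 and MRGPRF low or absent. These are borrowed from mouse, so verify that they separate your populations. A cell rich in both sets is a suspected doublet.

Before reporting, count each marker's exclusions in every condition, and look into any heavy loss. See whether the receptor results survive moving the boundary by one or two cycles, and reassess it for diseased arteries. Be wary of a prostanoid receptor that follows residual MYH11, since it may be muscle RNA. The origin of such traces is unsettled, so they alone show neither doublets nor a change of lineage.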